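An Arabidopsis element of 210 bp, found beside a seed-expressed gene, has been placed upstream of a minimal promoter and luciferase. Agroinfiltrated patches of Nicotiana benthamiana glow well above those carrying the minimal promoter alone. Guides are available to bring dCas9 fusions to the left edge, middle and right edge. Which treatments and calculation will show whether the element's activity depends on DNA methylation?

Begin with what produces the light. Model a patch as L = K × F × B × f(m). Here K reflects the leaf, F the fusion's untargeted effects, B the effect of binding, and f(m) the element's activity at methylation level m.

1. Allow for the host. The leaf may methylate incoming T-DNA to some level m₀. A methyltransferase can add at most 1 − m₀, so near saturation even a fully dependent element may show no response.

2. Edit in the direction that has room. A demethylase can remove up to m₀, so always include dCas9-TET1. Retain active and dead methyltransferase in case m₀ is low.

3. Reach the relevant cytosines. Editing appears local, so the edited level m₁ depends on the guide. Test the middle and both edges separately.

4. Cancel K and F. Within one leaf, targeting/scrambled with active TET1 equals B × f(m₁)/f(m₀).

5. Cancel B. The same ratio with dead TET1 equals B, assuming equal binding. Dividing the first ratio by the second gives R = f(m₁)/f(m₀). Use dCas9 alone as another binding check. Promoter-only and methylation-independent reporters should give R near one.

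6. Test log R against zero across plants. R below one means methylation sustains activity, and R above one means it represses. Reverse this for the methyltransferase.

7. Measure m₀ and m₁ by bisulfite sequencing scrambled and targeted patches. If they match, R should be one whatever f is. This check also matters because evidence for host methylation is narrow and indirect, with no typical effect size known.

8. If m₀ is near one, test addition in Saccharomyces cerevisiae, where it is zero. Integrate the element upstream of an aureobasidin A resistance gene and express dCas9-MQ1(Q147L), a CG methyltransferase fusion. Compare growth on the drug with targeting and scrambled guides across at least eight colonies, and check that methylation inhibitors reverse any effect. Yeast lacks plant regulators, so a negative leaves the plant question open.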